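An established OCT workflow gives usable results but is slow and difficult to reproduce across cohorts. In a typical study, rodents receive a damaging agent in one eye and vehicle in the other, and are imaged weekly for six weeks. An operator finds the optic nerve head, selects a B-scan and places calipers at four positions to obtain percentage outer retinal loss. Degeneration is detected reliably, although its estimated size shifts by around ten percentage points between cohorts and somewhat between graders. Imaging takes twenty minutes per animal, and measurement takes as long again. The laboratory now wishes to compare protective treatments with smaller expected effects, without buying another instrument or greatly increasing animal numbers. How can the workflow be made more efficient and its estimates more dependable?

I would replace the single B-scan and calipers with a volume scan centred on the optic nerve head, segmented automatically. Induced degeneration is often patchy, so slice selection and four-point sampling probably account for much of the measurement noise.

First, have two masked graders remeasure about twenty archived eyes, mixed across cohorts. If the cohort shift disappears, grading has drifted. If it persists, look at acquisition and especially the injury itself, standardising agent preparation, injector, age, sex and lighting.

For acquisition, start with about 100 B-scans averaged three to five times, using a fixed holder and follow-up registration if available. Keep the corneas lubricated and dilate the next animal while scanning the current one. If existing curves show that baseline and weeks one, three and six capture the response, drop the other visits.

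Segment with the instrument's software or an open-source tool validated on your own damaged retinas. Measure from the outer plexiform layer to Bruch's membrane, since the intervening bands become unreliable during degeneration. Report thickness in micrometres within a fixed annulus and by quadrant, leaving masked graders to correct failures. If volumes are impractical, use fixed radial scans with scripted measurement positions. Before switching, scan six to eight animals twice, repositioning between scans, to check that repeatability improves.

Randomise treatments within every cohort, always including injured, vehicle-treated controls, so that cohort shifts largely cancel. Choose one primary endpoint and use a mixed model with baseline thickness, cohort and treatment by time, plus animal as a random effect. Keep the fellow eye as a check on injection damage, since dividing by it can add noise. If it thins from its own baseline, a few animals given only vehicle will help separate injection damage from an effect of the agent on both eyes, a possibility with sodium nitroprusside, at least in ground squirrels. Define exclusions for reflux, lens injury and haemorrhage beforehand.

Finally, calculate power from the new within-cohort variance. If it still falls short, test fewer treatments against a shared control, using an injury dose that gives roughly half-maximal loss and leaves room for protection.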